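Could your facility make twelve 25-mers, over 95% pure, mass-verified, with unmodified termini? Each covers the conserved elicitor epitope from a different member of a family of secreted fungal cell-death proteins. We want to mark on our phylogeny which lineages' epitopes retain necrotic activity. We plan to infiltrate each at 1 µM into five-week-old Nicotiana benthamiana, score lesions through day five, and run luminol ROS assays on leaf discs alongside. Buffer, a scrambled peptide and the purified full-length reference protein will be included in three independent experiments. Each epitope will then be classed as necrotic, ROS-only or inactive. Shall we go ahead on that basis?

Twelve 25-mers at this purity are ordinarily routine to make, and mass verification settles their identity. The harder matter is whether their behaviour can support a map of necrotic activity.

If some peptides produce lesions, the interpretation is fairly secure. Buffer controls for infiltration damage, the scrambled sequence gives some protection against nonspecific peptide or counterion effects, and general toxicity is unlikely at 1 µM. Three independent experiments guard against an unusually sensitive batch of plants.

Suppose instead that the full-length protein kills tissue while every peptide gives only ROS or nothing. That could be read as loss of necrotic activity in those lineages, but the same pattern would appear if this epitope never causes necrosis as a free peptide. A short fragment can suffice for receptor recognition and an oxidative burst, while cell death requires the folded protein, another surface or more sustained exposure. An unprotected peptide may also survive the minutes needed for ROS yet be cleared from the apoplast before a lesion is initiated. The full-length control shows only that the leaves respond to the protein, and a ROS signal shows only that the peptide is perceived. Neither establishes that a 25-mer from a known necrotic protein can produce a lesion at this dose.

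Nothing stated supplies that link, and both non-necrotic classes depend on it. Even if the reference epitope is among the twelve, its failure would emerge only after the whole panel had been paid for. Testing it first costs one short synthesis round and a five-day assay.

The order should therefore begin with only the reference protein's own 25-mer and the scrambled control, tested at 1 µM beside buffer and the full-length protein. If that peptide reproducibly causes lesions, the remaining peptides can be made and classified as proposed. If it does not while the protein does, necrosis should be mapped using full-length family members, with the peptide panel ordered only if a separate map of ROS elicitation is wanted.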